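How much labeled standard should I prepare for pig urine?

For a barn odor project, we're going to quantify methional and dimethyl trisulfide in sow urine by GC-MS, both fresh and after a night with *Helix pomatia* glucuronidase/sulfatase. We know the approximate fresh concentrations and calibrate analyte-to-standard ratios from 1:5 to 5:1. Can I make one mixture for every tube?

Measure a treated pilot first. In healthy adult human urine, this treatment typically raises both compounds ten- to fifteenfold despite their lack of obvious conjugation sites, enough to overrun your calibration. That factor isn't established for pigs.

Run one sow's urine fresh, treated and incubated without enzyme, plus enzyme in buffer. Correct for any enzyme-free rise or high blank. Start a separate treated mixture at spike = measured treated concentration × urine aliquot volume, then adjust and rerun until the ratios lie between 1:5 and 5:1.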